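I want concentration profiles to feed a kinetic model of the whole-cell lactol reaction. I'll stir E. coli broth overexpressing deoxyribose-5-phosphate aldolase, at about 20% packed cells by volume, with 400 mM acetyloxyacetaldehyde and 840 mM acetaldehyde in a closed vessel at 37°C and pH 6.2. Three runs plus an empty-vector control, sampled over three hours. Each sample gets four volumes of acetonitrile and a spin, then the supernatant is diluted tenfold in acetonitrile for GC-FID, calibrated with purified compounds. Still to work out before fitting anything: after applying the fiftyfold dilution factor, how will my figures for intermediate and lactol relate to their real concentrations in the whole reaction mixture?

Let's begin with the cells, since 20% packed volume sounds like a lot to throw away. We sample the whole suspension and add acetonitrile before spinning. At about 80% solvent, membranes are disrupted and proteins precipitate, so small, neutral compounds such as the intermediate and lactol spread through the liquid. Packed cells are mostly water, leaving dry solids of roughly 4–5% of the original sample, or about 1% of the quenched mixture. Liquid held in the pellet has essentially the supernatant's concentration, so discarding it costs us material without changing the concentration. To lose even 10%, we would need the solids to concentrate these compounds roughly tenfold from a good solvent, which is unlikely.

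The biomass also offers amines that can bind aldehydes. We have perhaps 10–20 mM of these against more than a molar of starting aldehyde, with acetaldehyde competing for them. That could affect a trace of intermediate but should barely touch the main profiles. Cell esterases may remove some acetyl groups in the vessel, but that is a real concentration change, which may need its own term in the model.

Now we ask what else acetonitrile does. It should stop the aldolase promptly, and dilution slows the uncatalysed chemistry. It can split from very salty or sugary water, but ordinary broth should give one liquid phase with some precipitate. Mixing contraction and the excluded solids each raise concentrations by roughly 1–2%. In the injector, hydrates and ring forms may interconvert, but purified standards in the same solvent undergo much the same treatment.

After multiplying by fifty, we should have figures close to the real concentrations in the whole reaction mixture, probably within about 5–10% including GC error. Each represents that compound's rapidly interconverting forms, averaged over cells and medium. We can fit them directly, with no correction for the 20% cell volume.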